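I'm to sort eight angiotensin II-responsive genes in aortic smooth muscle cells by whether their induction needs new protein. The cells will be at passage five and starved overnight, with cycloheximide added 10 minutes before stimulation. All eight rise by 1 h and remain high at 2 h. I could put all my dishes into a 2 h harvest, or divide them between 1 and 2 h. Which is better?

One harvest would come well after the response begins. Anything temporary could be over by then, leaving no trace. Blood cultures from dog stem cells show that pattern: progenitors present on day seven can be gone by day nine, for unknown reasons, while the dish still looks productive.

My temporary thing would be inhibition by cycloheximide. If RNA catches up, I'll overcount immediate early genes. That happens in endothelin-treated cardiomyocytes, probably through stress kinases and missing repressors. For smooth muscle it's only a suspicion, which comparing times should settle.

So I'll divide the dishes. Resistance at 2 h can't establish the class, however little the drug does alone. I'll collect untreated, stimulated, drug-only and combined samples at each time, and check whether any gene needs a 30-minute set to catch its onset. Early inhibition of 20–80% goes down as probable second phase even if it later disappears. Only genes staying below 20% from onset get called immediate early.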